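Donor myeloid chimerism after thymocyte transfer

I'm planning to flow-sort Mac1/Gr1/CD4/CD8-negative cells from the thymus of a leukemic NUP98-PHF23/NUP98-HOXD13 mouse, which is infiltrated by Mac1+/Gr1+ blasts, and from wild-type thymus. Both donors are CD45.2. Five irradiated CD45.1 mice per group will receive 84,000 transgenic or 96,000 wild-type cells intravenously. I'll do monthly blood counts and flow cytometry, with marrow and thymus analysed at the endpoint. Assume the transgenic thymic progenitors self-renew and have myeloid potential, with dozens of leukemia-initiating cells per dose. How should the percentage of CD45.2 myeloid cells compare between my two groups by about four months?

I'll start with what each graft can do. Wild-type double-negative thymocytes are mostly committed to the T lineage, with little myeloid output and no durable self-renewal. They may give a wave of donor T cells, but any myeloid progeny should be gone well before four months. The transgenic cells, as assumed, self-renew and make myeloid cells. With dozens of initiating cells per dose, nearly every recipient should engraft, and the 14% larger wild-type dose cannot offset that.

I do wonder about Mac1+/Gr1+ blasts slipping through the sort. At an illustrative 0.1 to 1% contamination, each mouse would receive roughly 80 to 800 blasts. To supply dozens of initiating cells, somewhere between one in a few and one in a few dozen of those would have to initiate disease, which is a demanding frequency for marker-positive blasts. A small contribution is possible, but the progenitors are already assumed to be sufficient, and contaminants would push chimerism in the same direction. They would matter for proving the cell of origin, where a post-sort purity check and a matched small dose of blasts would help, but they don't change this comparison.

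I also consider whether the recipients will survive, since wild-type thymocytes cannot rescue lethal irradiation. That just requires the usual sublethal dose or CD45.1 support marrow, and either leaves host-type myeloid cells as the background.

I therefore expect a much higher percentage of CD45.2 myeloid cells in the transgenic group, rising over successive bleeds and probably dominating blood and marrow in many mice by four months, while wild-type recipients stay near zero. I would score CD45.2 within the Mac1/Gr1-positive gate so that donor T cells aren't counted, and be ready for some transgenic recipients to develop myeloid leukemia and need analysis early.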